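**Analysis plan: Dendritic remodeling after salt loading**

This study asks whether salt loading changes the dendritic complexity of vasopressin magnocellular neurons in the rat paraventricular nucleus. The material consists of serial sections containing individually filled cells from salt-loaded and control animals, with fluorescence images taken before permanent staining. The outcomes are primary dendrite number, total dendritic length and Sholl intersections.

Conventional tracing identifies one axon and scores everything else as dendrite. Because these neurons can have several axon-like processes, that rule could inflate all three outcomes and make a difference in axonal filling look like remodeling.

A tracer blind to treatment will therefore follow every process from the soma and proximal dendrites to its end before assigning it. Origins will be verified through focus. Fibers lost at myelinated tracts will be sought farther along and in the tracts' targets, with reconnections recorded as inferred.

Three classes will be counted separately and excluded from dendritic measures: main axons running past the fornix toward the median eminence, their collaterals, and independent axon-like processes. The third requires vesicular glutamate transporter 2, constant diameter over a long distance, or extensive branching into thin beaded strings. Short beaded processes on dendrites will remain unclassified, and every comparison will be run with and without them.

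Axonal counts will be reported as minimums. Since multiple origins are only thinly documented, a second observer will check each assignment.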